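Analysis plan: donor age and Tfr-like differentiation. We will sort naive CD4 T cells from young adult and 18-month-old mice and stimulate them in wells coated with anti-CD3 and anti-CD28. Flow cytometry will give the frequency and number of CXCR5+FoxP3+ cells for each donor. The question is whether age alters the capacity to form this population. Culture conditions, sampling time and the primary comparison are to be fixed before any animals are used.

The primary condition will contain 5 ng/mL TGF-β, anti-IFN-γ and anti-IL-4, all present at seeding, and no other added cytokine. Standard lineage supplements could hide an age difference by depleting the endpoint in both groups. Supplemental IL-2 represses CXCR5, and the IL-6/IL-21 pair all but eliminates FoxP3.

Each flat-bottom well of a 96-well plate, coated at 2 µg/mL per activating antibody, will receive 4×10⁴ cells in 200 µL. Blocking antibodies will start at the conventional 10 µg/mL each, with any titration completed beforehand. Both ages will receive TGF-β without delay, since a one-day lag largely forfeits CXCR5.

Cells will be stained on day 3.5 and gated against the same donor's TGF-β-free well. We anticipate about 40% double-positives from young donors and assume no figure for old ones. If young cultures fail to exceed their controls, we will check TGF-β timing and activity before proceeding. Conclusions will cover marker expression under plate-bound stimulation only.

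We will average replicate wells within each mouse and compare the age groups on that day 3.5 frequency.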